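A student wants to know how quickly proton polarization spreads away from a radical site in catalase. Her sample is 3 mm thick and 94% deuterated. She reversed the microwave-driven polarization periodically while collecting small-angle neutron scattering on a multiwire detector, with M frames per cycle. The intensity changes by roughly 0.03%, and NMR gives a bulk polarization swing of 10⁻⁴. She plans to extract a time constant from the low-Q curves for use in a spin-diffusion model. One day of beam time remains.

Spend the remaining day on an identically cycled solvent blank, subtract its time-dependent part before fitting any kinetics, and do not scale frames by a beam spot.

**1. Why would fitting the mean-subtracted curves give an unreliable time constant?**

Removing the mean leaves everything that repeats with the frames, including any periodic detector response. This can approach a part in a thousand per pixel, with a phase that shifts between rows. Even illumination largely averages it away, but leaked beam strikes few pixels and its modulation travels along their wires. The resulting low-Q background can alter the apparent lag or even cancel the signal, and the diffusion model inherits the error.

A spot is also a poor reference. Here ΔT/T ≈ 0.1ΔP = 10⁻⁵, so a much larger flicker cannot be explained by polarization-dependent transmission.

**2. How does she obtain curves fit for kinetic analysis?**

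She checks the image and minimizes leakage, repeating the protein run if the beamstop moves. She then counts matched solvent to similar precision with the protein's microwave cycle, trigger, frames, geometry and beamstop. With the runs equally scaled, she calculates for each:

Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, the departure of frame k from the cycle mean

C = (2/M)ΣZ cos(2πk/M)

S = (2/M)ΣZ sin(2πk/M)

At each Q she takes protein minus blank for both coefficients, because their ratio carries the timing. Further harmonics are needed only if the residuals show structure.

**3. How far can she trust the resulting rate?**

The subtraction assumes unchanged detector behaviour, and the magnitude above is known from just one instrument. She should look for row-wise steps in atan2(S,C) in bright pixels, and test whether strips through and away from the spots give equal radial averages.

She should also fit the protein's Z alone, using her signal model, NMR-constrained polarization-dependent incoherent scattering, and a background smooth in Q and time. Similar amplitudes do not guarantee similar time constants, so she must carry the gap between the two estimates into the diffusion model as systematic uncertainty.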